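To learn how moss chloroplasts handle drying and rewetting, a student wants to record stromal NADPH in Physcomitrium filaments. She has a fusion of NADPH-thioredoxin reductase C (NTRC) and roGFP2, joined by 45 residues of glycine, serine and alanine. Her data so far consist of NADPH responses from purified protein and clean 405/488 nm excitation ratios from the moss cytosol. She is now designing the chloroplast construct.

Start with where the light comes from. Ignoring background, a cell's ratio is

R = w × R(stroma) + (1 − w) × R(cytosol),

where w is the fraction of the 488 nm signal arising in the stroma. A stromal measurement requires w near one.

Neither existing dataset constrains w, because neither required import. Simply adding a transit peptide therefore assumes the one property still untested. That assumption can fail: a 45-residue linker can keep this fusion from accumulating in chloroplasts, whereas 30 residues allows accumulation with essentially the same NADPH response. The design follows in five steps.

1. Since shortening can improve targeting without sacrificing response, do it first. Join the pea ferredoxin-NADP+ reductase transit peptide, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. Stronger peptides and different linker compositions remain untested alternatives.

2. To attribute any difference to the linker, also build the 45-residue version with the same transit peptide.

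3. Because R cannot reveal w, image both against a chloroplast marker. Cytosolic glow implies poor targeting. No glow could also mean weak expression or degradation. Protease protection can confirm an internal location.

4. Even with w near one, R must depend on NADPH. Test the localizing variant as a purified dimer, since monomer does not respond, and perturb NADPH supply in filaments. Compare a same-linker control with all four NTRC active-site cysteines changed to serines. Dithiothreitol and peroxide move both proteins' ratios, so they cannot demonstrate sensing.

5. Because R has no absolute scale, measure its fully reduced and oxidized limits inside chloroplasts. Follow untreated filaments over the same period to reveal drift.

The number 30 cannot itself be derived. It rests on qualitative evidence from one sensor, with no known mechanism and no separation of length from sequence. The paired images will show whether it holds in moss.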